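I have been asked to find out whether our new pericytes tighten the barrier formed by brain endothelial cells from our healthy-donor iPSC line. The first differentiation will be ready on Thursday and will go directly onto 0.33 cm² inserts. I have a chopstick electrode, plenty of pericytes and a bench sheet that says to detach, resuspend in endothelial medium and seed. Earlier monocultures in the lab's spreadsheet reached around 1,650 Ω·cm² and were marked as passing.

Each resistance reading comes from cells that were pulled apart and had to attach, spread and reseal. ROCK inhibitor helps them do that even when they have never been frozen. Our sheet omits it, which can cost about half the TEER. Pericytes can make up that loss, so I could report a doubling that is only recovery. Those passing monocultures don't reassure me, since a weakened layer can be confluent, stain well and clear 1,500 Ω·cm².

On Thursday I'll detach with Accutase for 15–20 minutes and pool the cells. The main comparison gets 10 µM Y-27632 in its seeding medium, which is the change that matters most. I'll seed part of the pool without it, because the evidence comes from a narrow range of cells and I need to see how ours behave. Everything goes onto collagen IV/fibronectin at the same density.

At 24 hours I'll replace the medium above and below with inhibitor-free endothelial medium. Only then will half of each set move over pericytes, so the pericytes never meet the drug. I'll start near one pericyte per five endothelial cells. They stay on the well floor, since sharing the seeding surface can wreck the barrier. All four groups stay in endothelial medium, because pericyte medium won't sustain it.

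I'll read duplicate filters daily for a week and calculate TEER = (resistance − blank resistance) × 0.33 cm². I need at least three independent differentiations. I'll report absolute peaks, plus time courses normalized to each differentiation's monoculture peak.

If pericytes push TEER above a high, stable, inhibitor-plated monoculture, I can argue for enhancement. If they only bring the untreated cells up to about that level, I'll call it rescue. A small gain could escape this design, and my conclusion will cover paracellular tightness only, leaving transcytosis open.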